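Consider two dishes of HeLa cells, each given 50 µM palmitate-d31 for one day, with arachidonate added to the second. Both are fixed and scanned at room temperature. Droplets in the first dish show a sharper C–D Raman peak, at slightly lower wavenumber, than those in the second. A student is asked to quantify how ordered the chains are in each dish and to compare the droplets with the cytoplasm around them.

The sharper peak signals ordered chains, and the references must be able to imitate it. Mixing the fed palmitic acid with oleic acid falls short here. Oleic-rich liquids are too disordered, while blends with more palmitic acid tend to dry unevenly. The student should therefore use the phospholipids DPPC-d62 and DOPC, since matching the band matters more than matching the lipid class.

Dried spots are prepared at seventeen evenly spaced DOPC/DPPC-d62 ratios, x, from 0 to 8. Their spectra are checked for uniformity and overlaid on droplets from both dishes. After slope removal and normalization over 2000–2300 cm⁻¹, a smooth curve through the intensities at each wavenumber gives a reference for any x. Least squares then finds the best x per pixel, allowing for amplitude, measured background and a linear baseline.

The first dish's droplets should look like nearly undiluted DPPC-d62. Cytoplasm typically lies around 2–4, and the second dish's droplets may reach 5–8. These numbers describe order only. A droplet peaking below the x = 0 standard is recorded as outside the range.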